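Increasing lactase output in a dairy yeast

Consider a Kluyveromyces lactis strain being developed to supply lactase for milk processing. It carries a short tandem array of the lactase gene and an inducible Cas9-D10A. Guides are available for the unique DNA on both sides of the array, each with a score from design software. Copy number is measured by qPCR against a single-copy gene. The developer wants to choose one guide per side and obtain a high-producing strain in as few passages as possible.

The pair should be deliberately unequal. Nicks add repeats by breaking replication forks, which then restart out of register, but more nicking does not reliably mean more copies. Two highly active guides can give less than their summed rates, or nothing. An active guide with a moderate partner can give around twice that sum or more. This pattern comes from a few pairs in Saccharomyces, and its mechanism is unsettled. In another species it is a starting hypothesis, which the following procedure checks.

1. Set the software scores aside. Rank guides by the expansion each causes alone, or by a plasmid reporter in which nick-induced recombination restores fluorescence.
2. Assign a strong guide to one flank. For the other, choose a guide with roughly a third to half of that activity. Prepare a weak partner as well, because poor solo performance does not rule out a large boost. A pair of strong guides makes a useful check in a new host.
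3. Place a replication origin that works in this host inside the repeated unit.
4. In the completed construct, set up every pair, every guide singly and a control without guides. Reclassify the guides from these measurements, since a target's position can turn a strong guide into a weak one.
5. Induce three or more cultures of each for about three days. Add up log2(final density / initial density) for all passages to obtain generations, and divide the change in mean copy number by that total.
6. Express synergy as paired rate / (left rate + right rate). Assess the interaction with a two-way ANOVA, corrected for multiple comparisons.
7. Advance the pair with the greatest gain per generation. Ratios exaggerate the merit of guides whose solo rates are tiny. Where expansion stalls, try a less active guide on one side.

Long reads should then confirm that the new copies lie in tandem. Select the production clone by lactase yield, which may be highest at an intermediate copy number.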